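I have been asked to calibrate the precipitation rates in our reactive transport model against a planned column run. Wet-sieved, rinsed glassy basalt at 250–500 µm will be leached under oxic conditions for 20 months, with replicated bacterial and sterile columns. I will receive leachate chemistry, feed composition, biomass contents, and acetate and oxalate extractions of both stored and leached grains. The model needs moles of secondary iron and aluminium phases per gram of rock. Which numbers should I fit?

Basalt prepared like this gives up more to acetate and oxalate before leaching than after 20 months, despite the rinsing. If I subtract the stored rock's yield, I will be fitting negative amounts of precipitate. Raw yields won't serve either, since both reagents dissolve some starting material. The extracts are generally about ten times leachate and biomass combined, so a 10% baseline shift could rival everything else in my budget.

I'll request triplicate extractions with reagent blanks before leaching, after a few months and at the end. A fall rules out a fixed baseline. A steady yield wouldn't establish one, as new products can hide a loss.

If yields fall, I'll first try bacterial minus sterile yields at equal leaching times. That gives only a relative effect on each extractable pool. I would want independent evidence, such as images of grain surfaces, before assigning anything to a mineral.

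I'll therefore use cumulative leachate plus biomass uptake, less inputs, as a lower bound on element release, and keep the extracts out of the precipitation fit.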